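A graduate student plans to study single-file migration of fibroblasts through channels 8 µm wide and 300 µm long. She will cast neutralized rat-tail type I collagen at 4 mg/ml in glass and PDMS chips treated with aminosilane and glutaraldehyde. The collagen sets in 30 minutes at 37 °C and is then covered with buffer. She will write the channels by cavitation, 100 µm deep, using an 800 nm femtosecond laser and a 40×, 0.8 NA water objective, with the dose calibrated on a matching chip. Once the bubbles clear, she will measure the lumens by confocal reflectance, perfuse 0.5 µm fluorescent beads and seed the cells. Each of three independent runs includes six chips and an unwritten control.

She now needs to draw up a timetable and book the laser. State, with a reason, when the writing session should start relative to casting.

A cavitation bubble makes a channel largely by pushing collagen fibrils aside and packing them into a wall. The final width therefore depends on how the network yields and recoils, as well as on the laser dose. For single-file migration this matters greatly, since a few micrometres either way could exclude a nucleus or let cells pass each other.

Some possible problems have little bearing on the timetable. The aminosilane and glutaraldehyde anchor the gel, making detachment unlikely. Buffer prevents drying, and a depth of 100 µm is modest for 800 nm light with a water objective. Reflectance and beads will reveal blocked or collapsed lumens, although only after the laser time has been spent.

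The tempting answer is to write at 30 minutes, when the collagen has set. But setting tells us only that a continuous network exists, and nothing in her plan shows that its mechanics have stopped changing. Fibrils can continue to incorporate collagen and strengthen their contacts afterward. If her rat-tail collagen is acid-extracted, as is usual, it also retains reactive end regions that can slowly form crosslinks. The glutaraldehyde will not hurry this along in the interior, because it was applied to the chip surfaces.

A young gel may therefore deform differently around the bubble, or hold the resulting wall less well. Would dose calibration take care of that? It would only if the matching chip also matched in mechanical state. If she calibrates at 30 minutes and then writes six chips in succession, the last could be several times older than the first, and width could drift with writing order. After a day, the same few hours should matter much less. Waiting also costs little, since there are no cells in the gel yet.

We can be fairly confident that waiting improves consistency, although the minimum wait for her collagen is unknown and a day is a practical margin. She should cast the day before and book the laser to start about 24 hours after casting, keeping all chips, including the calibration chip and unwritten control, under sterile buffer at 37 °C and using the same interval in all three runs.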